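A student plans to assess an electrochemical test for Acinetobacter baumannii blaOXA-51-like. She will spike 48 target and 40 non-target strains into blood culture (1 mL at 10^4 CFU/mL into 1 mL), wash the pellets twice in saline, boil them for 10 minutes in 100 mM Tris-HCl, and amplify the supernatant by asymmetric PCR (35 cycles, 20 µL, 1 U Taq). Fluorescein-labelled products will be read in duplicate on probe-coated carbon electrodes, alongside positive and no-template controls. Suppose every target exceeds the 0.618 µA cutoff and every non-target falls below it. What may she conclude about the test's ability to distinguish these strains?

Let's follow the sample through. We start with about 10,000 bacteria in 2 mL. If we assume a lysate of roughly 100 µL and take a few microlitres, the PCR receives a few hundred genomes before losses. That is a modest but workable input for 35 cycles, even with the lower efficiency of asymmetric amplification.

Our first worry is that haem, or the polyanetholesulfonate in many blood culture media, could survive the washes and inhibit Taq. Could the non-targets be negative merely because their reactions failed? We would need inhibition to strike those tubes while sparing all 48 targets prepared in the same matrix. That is very unlikely, and the target results show that washing and boiling yield amplifiable DNA.

Next we ask whether leftover fluorescein primer or blood material could produce current without the target. It would have to push the signal past 0.618 µA, yet all 40 non-targets carry the same primer and matrix and stay below it. Any such background is too small to alter the calls.

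So, with the controls behaving as expected, she may conclude that the test correctly distinguishes these target and non-target strains in spiked blood culture at about 5 × 10^3 CFU/mL after mixing. Observed sensitivity and specificity are both 100%, with lower 95% confidence limits of roughly 93% and 91%. That is an analytical result for this panel and concentration. Performance on patient cultures remains to be measured, and detecting this intrinsic species marker does not itself establish carbapenem resistance.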